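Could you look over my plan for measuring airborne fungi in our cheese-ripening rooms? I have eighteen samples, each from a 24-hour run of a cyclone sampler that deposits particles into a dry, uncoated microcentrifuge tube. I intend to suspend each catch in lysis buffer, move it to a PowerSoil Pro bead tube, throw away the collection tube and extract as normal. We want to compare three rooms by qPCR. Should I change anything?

Your plan is sound. Discarding the collector becomes a concern when spores are stuck to adhesive film and someone soaks them off with acetone or ethanol, then extracts the dried residue. That route can erase the signal, so such film belongs in the bead tube. Your particles lie loose in uncoated tubes and go straight into lysis buffer, with no glue or evaporation involved. Go ahead as follows.

1. Add part of the kit's 800 µL of lysis buffer to the collection tube, vortex it and transfer the whole suspension to the bead tube.
2. Rinse the walls with the remainder and transfer that too.
3. Beat and purify as usual, keeping the settings and elution volume identical across rooms.
4. Include an unused collection tube, a reagent blank and a known spore aliquot as routine controls.
5. Fit your standards to Cq = m × log10(copies) + b, and calculate total copies as 10^((Cq − b)/m) × elution volume / template volume.

Divide each total by the volume of air sampled before comparing the rooms.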